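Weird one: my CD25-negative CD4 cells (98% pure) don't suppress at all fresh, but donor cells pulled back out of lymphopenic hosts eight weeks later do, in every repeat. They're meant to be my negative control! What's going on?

Your donor population has most likely acquired a real Treg fraction, which is well recognised in lymphopenic hosts. CD25-negative doesn't mean Foxp3-negative: a few percent of that gate typically express Foxp3, on top of any Tregs in your 2% impurity. They are too scarce to suppress fresh, but can expand and regain CD25 over eight weeks. Some conventional cells also switch on Foxp3 after transfer, particularly in gut-draining nodes, so both routes may contribute.

The other candidate is apparent suppression by activated effectors. Recovered cells are largely memory-like and can consume IL-2 and nutrients, or inhibit responders through interferon gamma and nitric oxide from accessory cells.

The quickest check is to stain fresh and recovered cells for Foxp3, CD25 and CD44, gating on live donor CD4 cells. A clear rise in Foxp3 supports the Treg explanation. To confirm it, use Foxp3 reporter donors, sort the recovered cells into positive and negative fractions, and titrate each from 1:1 to 1:16 against dye-labelled, congenically marked responders. Real Tregs should still work at low ratios. Inhibition by the negative fraction only at high numbers suggests competition, so include wells with an equal number of extra activated conventional cells. Avoid bulk thymidine here, as it can't tell you which cells divided.

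To separate outgrowth from conversion, transfer double-sorted, reporter-negative naive cells, alone or spiked with about 2% congenically marked Tregs, and see where the Foxp3-positive cells come from. Without a reporter, sort the CD25-negative, CD45RB-high, CD44-low fraction and check an aliquot for Foxp3. These purer cells cause colitis more readily, often within five to eight weeks, so weigh the hosts regularly and plan an earlier harvest.

For your negative control, use freshly sorted naive cells in each assay. If it must have been through a host, use recovered cells re-sorted as reporter-negative. Your existing repeats are still valid, but describe that group as transferred CD25-negative cells rather than as Treg-free.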